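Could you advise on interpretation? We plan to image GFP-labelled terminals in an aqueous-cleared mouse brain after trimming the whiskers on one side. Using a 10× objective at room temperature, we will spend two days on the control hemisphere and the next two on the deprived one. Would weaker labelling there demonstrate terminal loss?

One half of your comparison waits longer than the other, and unstabilised samples can deteriorate until the moment they are measured. Worm RNA, for instance, fragments during slow digestion of the animal, probably through lingering enzyme activity, and the damage can resemble biological variation.

Your deprived side gets two additional days for its GFP to fade, plus any stray illumination. It could look depleted with every terminal intact, so that result would be ambiguous.

Add 1% (w/w) EDTP (Quadrol, not EDTA) to your matching solution, mounting gel and bath. It brightens GFP and slows its loss, though how is unknown. As the protection is incomplete, keep exposure low, reverse the order in other brains, and revisit the opening tile before interpreting any asymmetry.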